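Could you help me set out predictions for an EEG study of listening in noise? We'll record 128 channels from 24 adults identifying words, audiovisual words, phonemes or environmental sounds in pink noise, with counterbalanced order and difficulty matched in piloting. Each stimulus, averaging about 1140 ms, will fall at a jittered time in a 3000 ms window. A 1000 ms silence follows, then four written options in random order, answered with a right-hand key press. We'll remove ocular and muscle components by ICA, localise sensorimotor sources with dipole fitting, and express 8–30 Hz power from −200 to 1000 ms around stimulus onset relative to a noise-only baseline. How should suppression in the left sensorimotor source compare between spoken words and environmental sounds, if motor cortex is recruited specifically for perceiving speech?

Let's draw the trial as a timeline. The stimulus starts at zero, our analysis ends at 1000 ms, and the options appear only after the noise window and a further second of silence. Since a right-hand press suppresses left mu and beta power, we should ask whether its preparation could reach back into our window.

Participants cannot choose a key until they see the randomly ordered options, at least a second after our window closes. General readiness could begin earlier, but to mimic speech specificity it would have to be stronger for words than for environmental sounds. The hand, delay and response format are the same, and difficulty is matched, so that contribution should be small and largely cancel. It could add some shared left-sided suppression, which makes the contrast between conditions more informative than lateralisation alone.

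We might also wonder whether people silently name the environmental sounds, recruiting speech circuits there too. That would narrow the difference. To erase it, naming would have to be as early and consistent as word processing, whereas it must follow recognition and isn't required until the options appear. It is more of a qualification on a null result than a reason to change the prediction.

If motor cortex is recruited specifically for speech, we should see greater 8–30 Hz suppression in the left sensorimotor source for spoken words than for environmental sounds. Word power should fall below the noise-only baseline, roughly within the first few hundred milliseconds, and stay reduced as the word unfolds, while environmental sounds should produce little or clearly weaker suppression. Phonemes and audiovisual words should broadly follow the words. We should test the word-versus-sound difference directly, since convincingly equal suppression would favour a general role in listening or task performance.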